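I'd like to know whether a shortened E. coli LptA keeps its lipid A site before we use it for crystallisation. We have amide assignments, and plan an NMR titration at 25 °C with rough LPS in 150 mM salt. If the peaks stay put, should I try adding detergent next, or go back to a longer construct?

Before choosing, consider what a blank means when the test compound barely disperses. Material that never reaches the protein can't occupy it, so an intact site and a broken one look alike. Rough LPS could thus make you discard a good construct, and with E. coli transport proteins it can fail in detergent too.

Try smooth LPS, and preferably begin with it. It carries the same lipid A, with an O-antigen that helps it spread through water. Use matched, detergent-free buffer and work from about 0.1 mg/mL towards 0.8, where you should look for small shifts with no plateau. Check peak heights before each addition, since at 0.2–0.5 mg/mL certain other proteins lose signal across a domain, probably on micelles. Judge the construct by whether smooth LPS gives shifts clustered at the expected site.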